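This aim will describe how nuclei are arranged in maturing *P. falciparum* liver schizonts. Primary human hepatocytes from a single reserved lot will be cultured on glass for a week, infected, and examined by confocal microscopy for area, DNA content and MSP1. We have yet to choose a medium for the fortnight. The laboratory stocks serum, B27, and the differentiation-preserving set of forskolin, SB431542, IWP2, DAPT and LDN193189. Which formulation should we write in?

Colleague's comments: Reviewers often raise donor variation, but the reserved lot keeps it out of your comparisons.

My attention goes to the two living partners sharing one medium, when the ready-made option was developed with only one in mind. In that circumstance it is easy to assume that whatever suits the host suits its occupant, and that several good additives must be better than one. Neither follows, since the partners' needs may differ and each treatment changes the cell on which the others act.

Were you to use all five compounds, you would have well-differentiated hepatocytes, but schizonts that are probably scarcer and smaller than in B27 medium alone. You might then present undersized forms as typical of late development. The evidence for that penalty is modest, mostly from day five and one strain, and its cause is unknown.

Still, expect no benefit from the cocktail, even though IWP2, SB431542 and DAPT each offer one. Choose a single additive for its effect on your own endpoints. I would write in serum-free Williams' E plus B27 with 0.5 µM IWP2, which increases size, DNA content and MSP1. Apply it from the day after plating, replace it daily, and restore it after the three-hour inoculation, because returning to conventional serum medium erases the gain. Confirm the choice against the base on days five and seven, measuring about 100 schizonts per well and comparing medians over at least three independent experiments.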